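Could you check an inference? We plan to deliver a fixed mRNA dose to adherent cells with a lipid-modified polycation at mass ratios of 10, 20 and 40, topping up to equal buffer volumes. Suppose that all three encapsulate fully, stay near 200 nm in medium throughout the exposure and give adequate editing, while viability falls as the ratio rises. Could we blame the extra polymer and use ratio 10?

Dilution of the medium can't explain it, because every well gets the same buffer volume.

Your inference treats the leanest mixture as the mildest. Where a carrier must keep particles separate as well as load them, economising can produce large clusters, which probably fall onto the cells and raise their dose. Such polycations can therefore kill more cells, and transfect more strongly, at a low ratio, even above +40 mV.

That requires large particles, however, and yours would be equally small under the actual exposure conditions. When all preparations are dispersed, free polymer can dominate toxicity, and your trend would fit that.

So yes, read it in the usual way. With RNA dose and size constant, attribute the loss of viability to the added polymer. Take ratio 10, the best tolerated preparation that meets your editing needs, and carry on.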